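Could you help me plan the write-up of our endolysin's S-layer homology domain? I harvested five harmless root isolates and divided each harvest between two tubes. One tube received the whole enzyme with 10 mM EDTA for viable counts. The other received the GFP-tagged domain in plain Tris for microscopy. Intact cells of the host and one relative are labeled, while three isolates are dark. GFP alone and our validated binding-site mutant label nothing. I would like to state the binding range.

Write it up from the images you have. I would ask for new staining if the imaged cells had been exposed to EDTA, which can strip lipopolysaccharide, disturb S-layers and make real binders look negative. Every isolate would then need an untreated comparison. Your EDTA went only into the killing tubes, so the microscopy already represents native surfaces.

List the two labeled strains as recognized and the other three as showing no detectable binding. Show both controls beside them, and present the viable counts separately, since killing need not follow labeling.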